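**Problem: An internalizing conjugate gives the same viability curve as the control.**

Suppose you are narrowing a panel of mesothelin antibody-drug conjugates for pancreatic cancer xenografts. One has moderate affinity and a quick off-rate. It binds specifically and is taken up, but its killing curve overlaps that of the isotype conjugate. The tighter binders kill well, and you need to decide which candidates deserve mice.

**Could this still be your best candidate?** It could, although with mesothelin that needs checking. Among anti-GPC3 pyrrolobenzodiazepine conjugates in liver cancer models, a moderate binder resembles isotype in culture yet gives the most lasting tumor control at low doses. A viability cutoff would discard it.

**Why would the plate miss it?** The best guess is that nonspecific payload killing sets in before a moderate binder delivers much through its target.

**Action:** Before expanding animal work, put this conjugate, your strongest killer and the isotype into one xenograft model. Use equimolar doses and matched drug loading. Give a fully active dose and roughly a third of it, and go lower if the candidates tie, since generous dosing can mask a gap. Measure tumors for six to seven weeks to catch late regrowth, and assess tolerability separately.

**Decision:** Look at a dose where the strongest killer only partly controls tumors. If the moderate binder beats isotype and holds tumors at least as long as that favorite, stop excluding candidates on viability. If the favorite wins, proceed with it.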